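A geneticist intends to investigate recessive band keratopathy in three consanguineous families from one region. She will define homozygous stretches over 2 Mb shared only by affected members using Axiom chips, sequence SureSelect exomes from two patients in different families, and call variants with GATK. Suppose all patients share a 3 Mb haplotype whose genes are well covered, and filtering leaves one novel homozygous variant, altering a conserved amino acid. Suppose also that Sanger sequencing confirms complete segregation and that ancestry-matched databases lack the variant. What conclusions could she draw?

A haplotype shared by patients from three families in one region points to a common founder, so the main question is whether she has picked the right variant on it. Everything on that segment travels together. Sanger segregation therefore confirms the genotype and supports the locus, but cannot distinguish the missense change from a neighbour, and the families represent one ancestral allele.

That neighbour could be a deep intronic splicing or regulatory mutation that exome capture missed. For this to change the answer, though, the true mutation would have to be hidden and the same small interval would also have to carry, by chance, a novel change at a conserved residue. A person carries roughly tens of missense variants absent from good population databases, and one 3 Mb haplotype is about a two-thousandth of the diploid genome. The chance of such a bystander is thus roughly a few percent or less, depending on gene density. Since most recognised severe recessive mutations affect coding sequence or adjacent splice sites, the observed variant is much the likelier explanation. Good coverage also makes a missed coding variant or homozygous exon deletion unlikely.

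She could conclude that the disease maps to this founder haplotype and that the missense variant is the probable cause, making its gene a strong candidate for recessive band keratopathy. Complete segregation, conservation, absence from ancestry-matched databases and the lack of a competing coding variant justify reporting it that way. An independent allele in unrelated patients, or a functional defect relevant to the cornea, would establish causation more firmly. Genome sequencing of one patient would become worthwhile if the variant proved functionally neutral, but the present conclusion need not wait for it.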